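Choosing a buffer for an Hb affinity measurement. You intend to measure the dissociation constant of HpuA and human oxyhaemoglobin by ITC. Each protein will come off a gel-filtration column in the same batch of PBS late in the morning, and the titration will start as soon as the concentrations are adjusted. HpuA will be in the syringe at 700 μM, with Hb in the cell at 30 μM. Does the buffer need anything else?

No, plain PBS suits this schedule.

The preparation that calls for an additive is overnight dialysis. Millimolar human Hb and one version of HpuA can lose their ability to bind when both are dialysed that long without reductant, even at 4 °C, and it has not been established which of them is affected. Here the column matches the buffers and the titration follows promptly. Neither protein stands overnight unprotected, so there is no reason to add β-mercaptoethanol.

1. Keep some of the column buffer for dilutions and for the blank.
2. Check that the HpuA stays in solution at 700 μM. Its solubility can limit how much of the binding curve you reach.
3. Titrate it into the 30 μM Hb without delay. Both concentrations lie within the working ranges of 600–800 μM partner and 20–40 μM Hb.
4. Make the same series of HpuA injections into buffer alone.

Subtract that blank, fit the corrected heats and report the affinity as measured in PBS.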